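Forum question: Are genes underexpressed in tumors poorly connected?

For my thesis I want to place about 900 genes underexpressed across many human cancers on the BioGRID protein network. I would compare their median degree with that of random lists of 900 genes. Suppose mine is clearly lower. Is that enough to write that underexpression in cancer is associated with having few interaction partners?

Best answer: You need one more comparison. Cancer gene lists favor certain biological processes, and some processes have characteristic connectivity of their own. In the human network, that composition explains part of the difference from random genes. Controlling for it narrows most gaps and can even change a gap's sign, although many survive.

Remove self-interactions and proteins with over 500 partners. Label genes with broad Gene Ontology process terms, leaving out IEA and IPI evidence, and keep only annotated genes. Pick an equally large non-disease list, then try random one-gene replacements from the non-disease pool. Keep a replacement whenever it reduces Σ(control count − your count)², summed over terms. Stop at zero or 100,000 tries. Generate 1,000 lists this way, look over their fit and overlap, and draw 1,000 random lists too.

Get empirical p-values for the lower quartile, median and upper quartile of degree against each. Degree stays low for underexpressed cancer genes after matching, so expect your finding to hold. Show both comparisons, and quote the matched gap as your thesis result.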